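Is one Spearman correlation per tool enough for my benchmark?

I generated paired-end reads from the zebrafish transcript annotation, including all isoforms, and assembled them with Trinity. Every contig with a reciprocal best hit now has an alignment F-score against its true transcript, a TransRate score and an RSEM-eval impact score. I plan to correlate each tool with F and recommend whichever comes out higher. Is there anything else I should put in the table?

Yes, add a second comparison without the bottom-scored contigs, because your recommendation could flip.

Both tools share out multimapping reads probabilistically. A correct short isoform sitting inside a longer contig can end up with none and get a terrible score. That is a fair penalty for redundancy, but F cannot see redundancy, and a pile of these contigs can hurt one tool's correlation far more than the other's.

Look at your scatterplots for a bottom band reaching high F. Mark contigs at TransRate's minimum, and start with zero or below for RSEM-eval. Inspect assigned reads and containment, as some will be real misassemblies.

Your first table row should use all matched contigs, with average ranks for ties. The second should drop anything marked by either tool, so both face identical contigs. In each, give the contig count, both correlations, and their difference with a paired bootstrap interval. State your cutoffs and how many each caught.

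Keep both rows, since the second is selected using the scores themselves. If they disagree, write that the ranking depends on bottom-scored contigs.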